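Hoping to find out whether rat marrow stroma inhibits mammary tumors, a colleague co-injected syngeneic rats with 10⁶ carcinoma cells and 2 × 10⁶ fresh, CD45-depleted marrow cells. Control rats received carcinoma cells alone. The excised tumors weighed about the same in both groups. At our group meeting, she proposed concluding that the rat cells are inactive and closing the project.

She should try fewer stromal cells before giving up. In mice, inhibition can be evident at one stromal cell per ten tumor cells, weak at equal numbers, and lost at the two-to-one ratio she chose. Keeping 10⁶ carcinoma cells, she should make 10⁵ stromal cells her main test. Results vary between laboratories and may not transfer to rats, so she should check by comparing ratios of 0, 0.1, 1, and 2, then repeating the best independently. Her present finding applies only to the high dose.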